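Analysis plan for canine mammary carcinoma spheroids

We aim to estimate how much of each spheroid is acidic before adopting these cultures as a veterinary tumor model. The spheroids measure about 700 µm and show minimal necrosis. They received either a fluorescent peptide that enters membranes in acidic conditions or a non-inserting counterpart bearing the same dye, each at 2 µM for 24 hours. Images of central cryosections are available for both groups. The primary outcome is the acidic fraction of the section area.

We will score as acidic only the interior where the probe, pHLIP variant 3, rises beyond a trough and the control stays low, using background-subtracted 20 µm depth bins. We expect a moderate nonspecific rim, a minimum around 50-100 µm, and a much brighter core, because day-long acid-dependent retention outweighs restricted penetration. An inward decay model would therefore misdescribe the signal, while a single threshold could count the rim. Since this expectation derives from one colorectal line, we will verify the zones in the canine profiles before calculating areas.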